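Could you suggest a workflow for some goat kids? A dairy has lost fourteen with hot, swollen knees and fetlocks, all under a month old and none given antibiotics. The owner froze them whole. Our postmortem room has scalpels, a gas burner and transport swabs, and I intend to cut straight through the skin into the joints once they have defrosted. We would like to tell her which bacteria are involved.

The most useful addition to your bench is 70% alcohol, applied before you use the burner. A few seconds of flame can leave organisms alive under hair and in creases, and defrosting gives them time to increase. Your swab may then grow a mixture that conceals the real cause. Even with both treatments, be prepared for something like a quarter to a third of cultures to be mixed, which is why you also need comparison joints.

1. Defrost the kids under refrigeration, and leave the chest and abdomen closed until swabbing is finished.
2. Pick each kid's two worst joints, plus a healthy-looking opposite one if there is one. Always do the healthy-looking joint first.
3. Clean off bedding and dirt, then wet the skin with the alcohol.
4. Wait until the coat is dry, and put the bottle and wipes well away from the burner.
5. Flame the area for 2–4 seconds and cut in with a new sterile blade.
6. Rub the swab on the joint lining without brushing the wound margins. Ship it in Amies medium the same day.
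7. Lay the joint open and describe any lesions.

When results arrive, put most trust in a recognized pathogen growing pure, in moderate or heavy amounts, from a damaged joint. A species found about as often in the comparison joints proves little by its presence. Bear in mind that infection often involves several joints, including some that look healthy, and request histology where you are unsure.

This advice comes from limited piglet evidence, so check how it performs in goats. From your first submission, divide mixed cultures by joints swabbed, keeping diseased joints, comparison joints and anatomical sites separate. Watch the fetlocks especially. If the proportion stays high, consider needle samples from future cases, taken under sedation or straight after euthanasia.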